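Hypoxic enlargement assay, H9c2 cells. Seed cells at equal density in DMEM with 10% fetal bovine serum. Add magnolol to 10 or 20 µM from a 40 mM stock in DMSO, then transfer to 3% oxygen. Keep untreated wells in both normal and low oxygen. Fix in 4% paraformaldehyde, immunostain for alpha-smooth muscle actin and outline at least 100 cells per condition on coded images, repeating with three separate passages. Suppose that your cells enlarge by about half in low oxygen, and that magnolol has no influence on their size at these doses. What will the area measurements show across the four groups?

Let's put the normal-oxygen cells at a relative area of 1.0 and the untreated hypoxic cells at 1.5. Magnolol itself does nothing to size here, so we ask what else enters the treated wells. They receive DMSO, which the untreated wells lack, and DMSO can scavenge radicals and alter cell growth. Could it blunt the enlargement and make magnolol look protective?

We can work out the dose. Going from 40 mM to 10 or 20 µM means diluting 4,000-fold or 2,000-fold, giving 0.025% or 0.05% DMSO. To mislead us, that would have to remove a visible part of a 50% enlargement. Solvent effects on growth and shape generally become a concern at roughly 0.5–1%, and we are at least tenfold below that. A matched vehicle well would be tidy, but its absence is unlikely to change this result.

So we expect one group of smaller cells and three similarly enlarged groups. Mean areas should be about 1.0 in normal oxygen and about 1.5 in low oxygen, whether untreated or given 10 or 20 µM magnolol. Individual cell areas will overlap widely, but we should see no consistent reduction or dose trend with magnolol.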